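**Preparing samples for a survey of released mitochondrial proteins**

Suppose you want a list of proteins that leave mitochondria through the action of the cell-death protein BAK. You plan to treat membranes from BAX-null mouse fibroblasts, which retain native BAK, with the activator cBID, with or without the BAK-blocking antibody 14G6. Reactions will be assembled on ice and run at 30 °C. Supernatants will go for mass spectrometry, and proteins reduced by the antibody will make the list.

1. Incubate the membranes with 14G6 at 30 °C before adding cBID. Unlike human BAK, mouse BAK in fibroblast membranes is blocked poorly after binding on ice, so true hits would drop off your list.
2. Begin at 0.1 mg/mL for 30 minutes, because these amounts serve in the cold procedure.
3. Warm the antibody-free samples identically, and include both kinds without cBID. This separates inhibition from handling effects.
4. Blot for released cytochrome c before submitting samples. Shorten or cool the warm step if it causes leakage alone.
5. Select proteins by reduced release, since the antibody is not proven to silence BAK entirely.

*"Does anyone actually know why the mouse protein needs warming?"*

The reason isn't settled. With soluble protein at 25 °C, 14G6 binds mouse BAK roughly a hundred times more weakly than human BAK, which is the likely explanation. Cold membranes might instead hide the binding site. The same step serves in either case, so pre-incubate at 30 °C.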